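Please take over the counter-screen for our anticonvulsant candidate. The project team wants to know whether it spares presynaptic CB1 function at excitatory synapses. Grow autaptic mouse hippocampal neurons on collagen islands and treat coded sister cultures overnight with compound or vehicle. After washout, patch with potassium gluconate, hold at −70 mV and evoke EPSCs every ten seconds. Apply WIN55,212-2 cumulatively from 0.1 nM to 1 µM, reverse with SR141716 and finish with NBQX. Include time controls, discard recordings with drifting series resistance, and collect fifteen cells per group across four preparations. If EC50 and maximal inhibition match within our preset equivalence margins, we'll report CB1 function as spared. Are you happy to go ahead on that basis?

Matching concentration-response curves would be persuasive only for the kinds of interference this experiment can detect. Rundown could mimic cannabinoid inhibition, but time controls and SR141716 reversal address that. NBQX confirms that the currents are glutamatergic, and the series resistance criterion limits recording artefacts. Spare receptors could conceal a loss of CB1 at saturating agonist, but that loss should shift the EC50, which is also being compared. Overnight treatment is a reasonable way to reveal lasting desensitisation or downregulation.

Washout is harder to dismiss. A reversible antagonist or allosteric inhibitor could suppress CB1 throughout treatment and then leave before recording begins. Both curves would match, even though the receptor would be impaired in an animal taking the drug. Nothing stated establishes that the candidate remains bound or that acute effects have already been excluded.

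The choice of agonist also matters. WIN55,212-2 is a synthetic, highly efficacious agonist applied for minutes, whereas these synapses normally respond to brief pulses of the endocannabinoid 2-AG. Allosteric effects can depend on the agonist, so a compound could leave the WIN curve intact while weakening the natural response, although results on such a dissociation differ between labs. This is particularly relevant for an anticonvulsant, because that feedback restrains glutamate release during intense activity. Excitatory autapses allow a convenient check through depolarisation-induced suppression of excitation, although a deficit could reflect altered calcium entry or 2-AG production as well as CB1 itself.

As written, the plan would support only the absence of a lasting change in WIN responsiveness, with a real risk of false reassurance about the broader claim. Proceed with two additions. Include recordings with the candidate present at its intended active concentration, normalised to a stable baseline in compound. In those cells and their vehicle controls, measure suppression after graded depolarisations before applying WIN. Equivalence on these measures too would justify reporting CB1 function as spared with reasonable confidence.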